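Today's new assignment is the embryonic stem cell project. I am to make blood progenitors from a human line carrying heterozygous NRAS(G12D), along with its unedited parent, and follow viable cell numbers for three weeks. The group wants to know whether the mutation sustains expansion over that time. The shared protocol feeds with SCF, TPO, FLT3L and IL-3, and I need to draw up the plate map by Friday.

The IL-3 in every feed is what catches my eye. In week-long cultures of iPSC-derived blood progenitors, heterozygous KRAS(G13C) cells yield fewer cells than isogenic wild type with IL-3, although they cycle more and die less in SCF plus FLT3L. One rich recipe can therefore conceal a RAS mutant's advantage. That result varies among labs, and I have another RAS gene and a longer culture, so I will assume neither direction and check my own lines.

I need two media that differ only in IL-3, alongside the shared recipe. Counts alone won't separate division from loss, so each weekly bead count needs EdU with a DNA stain, a sub-G0/G1 measurement and Annexin V/7-AAD. I should also allow spare lean wells in case viability is poor.

Friday's map will put both genotypes in SCF/FLT3L, SCF/FLT3L/IL-3 and all four cytokines, starting at 10 ng/ml for IL-3 and 50 ng/ml for each of the rest. I will run three independent differentiations and give the group separate results for every medium and week.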